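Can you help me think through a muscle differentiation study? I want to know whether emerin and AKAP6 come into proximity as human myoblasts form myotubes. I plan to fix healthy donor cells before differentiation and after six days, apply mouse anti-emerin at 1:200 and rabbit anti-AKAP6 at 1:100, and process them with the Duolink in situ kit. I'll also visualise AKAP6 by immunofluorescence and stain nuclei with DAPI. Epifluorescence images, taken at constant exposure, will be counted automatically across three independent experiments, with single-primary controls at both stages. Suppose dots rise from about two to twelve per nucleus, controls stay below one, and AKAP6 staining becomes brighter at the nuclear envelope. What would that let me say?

Duolink produces a dot when two antibody-bound probes lie close enough, within roughly 40 nm, to template a DNA circle for amplification. Could stray binding or ligation explain your rise? Probe background would also appear in the single-primary controls, which stay below one at both stages. A cross-reacting primary would have to bind beside the other antibody and do so mainly in myotubes, and the expected envelope staining of AKAP6 gives little reason to suspect that.

You could say that emerin-AKAP6 proximity signal increases about sixfold with differentiation, consistent with AKAP6 accumulating at the nuclear envelope, where emerin resides. Describe it as proximity, since the assay doesn't establish direct binding.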